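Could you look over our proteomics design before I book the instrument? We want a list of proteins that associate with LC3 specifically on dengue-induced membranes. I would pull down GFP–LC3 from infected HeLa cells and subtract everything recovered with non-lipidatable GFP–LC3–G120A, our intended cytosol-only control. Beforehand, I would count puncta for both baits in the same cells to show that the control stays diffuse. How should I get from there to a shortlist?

What stands out is that your control equates unlipidated with cytosolic in dengue-infected HeLa cells. G120A will indeed form very few puncta in your wild-type line. However, both baits form puncta in infected ATG5 knockouts, where lipidation is impossible. Endogenous lipidated LC3 may simply crowd the mutant out in normal cells. Your imaging would therefore appear to validate a subtraction that could discard partners involved in recruiting unlipidated LC3.

Settle what the control means before collecting spectra.

1. Obtain an ATG5 knockout with its parental line, and establish that even 50 μM chloroquine brings up no LC3-II band in the knockout.
2. Make four populations, with one bait in one background each, and sort them for comparable GFP levels.
3. Image each after mock treatment, dengue infection or two hours without nutrients. The starved samples should respond only where normal bait and parental cells coincide.
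4. For each population, calculate induced puncta as the treated count per cell minus its own mock count.
5. Label p62 and a viral membrane protein such as NS4A. You need to tell membrane recruitment from clumping with p62, a G120A-binding protein that piles up in knockouts.
6. Extract infected and uninfected parental cells with saponin, and probe the residue for endogenous LC3 and calnexin. More LC3-I relative to calnexin supports recruitment of unlipidated protein in normal cells too.

With both baits on viral membranes in the knockout, drop the cytosol-only label. Use GFP alone to define nonspecific binding, and build the shortlist by comparing pull-downs from membrane and soluble fractions of infected and mock cells. Keep membrane-enriched candidates even when they also bind G120A.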